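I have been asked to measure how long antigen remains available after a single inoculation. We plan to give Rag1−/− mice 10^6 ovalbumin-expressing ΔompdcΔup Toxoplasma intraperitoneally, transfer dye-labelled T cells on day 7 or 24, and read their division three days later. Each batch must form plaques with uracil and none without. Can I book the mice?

A decay measurement assumes that the source has stopped, and my only evidence would be a two-state test. Things called off often keep working at a low level, which such tests don't reveal. I remember that room lights can disturb a magnetic resonance scan even when switched off, probably because their drivers still have power.

My off position is medium without uracil, but a mouse probably offers something between my two plates. ΔompdcΔup multiplies about tenfold over 12 days in this host while staying auxotrophic, and I should assume our derivative does too. I would mistake newly made antigen for persistent antigen. Worse, with deaths expected on days 14–21, the late group would never reach transfer.

So I need to know how little uracil rescues our stock, compared with cps1-1, which these mice reportedly tolerate. I'll wash both twice, infect fibroblasts at a multiplicity of 0.1, and add zero or twofold steps from 0.25 to 512 µM. At 32 hours I'll count parasites in 50 vacuoles per culture. If ours starts near 1 µM, against about 32 µM for the reference, I'll seek an ovalbumin-expressing cps1-1 line and book only a four-week pilot, with burden counts and humane endpoints.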